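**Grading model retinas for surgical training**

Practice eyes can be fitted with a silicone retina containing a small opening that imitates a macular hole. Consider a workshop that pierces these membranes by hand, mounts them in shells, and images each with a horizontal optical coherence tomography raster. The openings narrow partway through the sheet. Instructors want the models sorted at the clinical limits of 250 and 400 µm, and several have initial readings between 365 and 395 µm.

The dimension required is the smallest gap through the depth of the sheet, taken in the direction in which the opening is widest. A hand-pierced opening may be oval and mounted at any angle. Horizontal sections then cross its long axis obliquely and understate its size, so models just below a limit may belong above it. Adding more parallel lines improves centering but leaves the directional error intact.

Center approximately 24 radial sections on the opening, and discard decentered acquisitions. With both display axes at the same scale, identify the widest meridian. Measure the narrowest gap in that section, parallel to the backing layer, and sort by this value. Then divide the gap in the perpendicular section by it. A ratio close to one indicates a round opening, for which direction hardly matters.

In patients, standard rasters read low by roughly a tenth or a little more. That estimate rests on limited evidence and may not transfer to silicone. A workshop should image some models both ways, average the radial-minus-horizontal differences, and check whether they change with size.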